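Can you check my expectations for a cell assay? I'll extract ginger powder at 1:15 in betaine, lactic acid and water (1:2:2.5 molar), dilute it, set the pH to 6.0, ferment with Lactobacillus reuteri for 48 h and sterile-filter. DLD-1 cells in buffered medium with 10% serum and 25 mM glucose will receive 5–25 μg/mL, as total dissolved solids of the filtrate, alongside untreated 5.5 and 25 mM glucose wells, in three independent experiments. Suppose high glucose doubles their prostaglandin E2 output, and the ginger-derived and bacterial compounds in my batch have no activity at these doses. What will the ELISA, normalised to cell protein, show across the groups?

The straightforward expectation is that untreated 25 mM glucose wells give about twice the prostaglandin E2 per milligram of protein of the 5.5 mM wells, and that the extract leaves this unchanged.

Carried-over betaine and lactic acid could upset that if they acidified the medium, stressed the cells osmotically or altered their metabolism. They probably make up much of your dissolved solids, but the top dose is only 25 μg/mL in total. Even if all of that were one compound, it would be roughly 0.2 mM betaine or 0.3 mM lactate. That adds less than 1 mOsm/kg to a medium of about 300, and the cells themselves release millimolar lactate. Betaine is a well-tolerated osmolyte at far higher concentrations, and the medium's buffer will easily handle this trace of pH-adjusted filtrate.

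The solvent is therefore too dilute to matter, and your expectation holds. With low glucose set to 1, untreated high glucose and every extract dose from 5 to 25 μg/mL should all read about 2, within experimental scatter and with no dose trend.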